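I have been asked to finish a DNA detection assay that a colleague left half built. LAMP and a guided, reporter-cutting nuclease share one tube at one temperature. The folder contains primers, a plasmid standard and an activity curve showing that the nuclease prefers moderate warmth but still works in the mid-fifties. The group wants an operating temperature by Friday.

My reflex is a 50–65 °C gradient, but that asks where DNA accumulates fastest. Do I need much DNA? Every activated nuclease cuts reporter after reporter, so product too scarce for a gel should do. Keeping the nuclease working comes first. Its solo curve gives me only a ceiling, and my reflex could miss the optimum altogether.

So I'll go downward, 54 to 42 °C in two-degree steps, with the full mix, about 1,000 copies and a blank at each setting. I'll rank by reporter signal over blank, since ladders and intercalating dyes would pull me hotter.

The mix itself might also hinder cleavage. I'll hold heat-inactivated amplicon constant, add primers, polymerase, both or neither, and reduce any offender.

Then I'll rerun the cool end down to a few copies per microlitre. The lowest input reliably detected at a fixed time with clean blanks wins, and brightness breaks ties. These temperatures rest on one enzyme pair, so I'll widen the range if an endpoint wins. Last, I'll check for mispriming with real extracts and near relatives against qPCR.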